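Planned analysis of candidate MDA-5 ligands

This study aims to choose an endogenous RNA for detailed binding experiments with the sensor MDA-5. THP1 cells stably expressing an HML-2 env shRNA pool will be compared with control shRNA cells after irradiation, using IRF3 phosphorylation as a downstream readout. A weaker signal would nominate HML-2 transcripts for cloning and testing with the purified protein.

Screen other endogenous retrovirus families in the knockdown cells before nominating any RNA. Predicted specificity is insufficient here, because in THP1 cells at least one pool directed at HML-2 env also depletes HERV9NC, HERVK3 and HERV4 transcripts. With several RNAs depleted together, weaker signaling cannot show which mattered, and we could clone the wrong one.

The screen will cover roughly five expressed families, both near to and far from HML-2. RT-qPCR primers will sit in the least variable region of each aligned sequence cluster and must not recognize HML-2. We will compare the lines before and after irradiation in three biological replicates, including controls that omit reverse transcriptase.

We will accept specificity for the measured families when their confidence intervals exclude a meaningful reduction. If any family is reduced, the hairpins will be tested individually, and one that lowers it will be exchanged if an equally active one does not.

HML-2 will advance alone only if signaling weakens and the screen is clear. Every family that remains lowered will join it in the binding experiments.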